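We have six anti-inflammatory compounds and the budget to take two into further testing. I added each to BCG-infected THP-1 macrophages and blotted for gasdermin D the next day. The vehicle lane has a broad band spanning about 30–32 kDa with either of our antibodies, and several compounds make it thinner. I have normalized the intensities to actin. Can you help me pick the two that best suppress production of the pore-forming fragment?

The breadth of your vehicle band matters, because it may hide two fragments. In THP-1 cells exposed to mycobacteria, both can react with two antibodies, although only the upper corresponds to the pore-forming product. A compound that removes just the lower could therefore win your ranking.

Generate a standard from differentiated THP-1 cells using 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. Include it, vehicle and matched uninfected lysate on every gel. Use 12% Bis-Tris, 20 µg per lane, a long run and a light exposure. Measure only the band that co-migrates with the standard, mixing the lysates in one lane if you cannot tell.

Calculate percent suppression as 100 × [1 − (band/actin with compound)/(band/actin with vehicle)]. Advance the two that perform best across replicates with comparable bacterial uptake. Track the other band separately, as its function is unknown.

Evidence for this doublet is sparse, so let the rerun show whether you have it. Protection from cell death needs its own assay.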